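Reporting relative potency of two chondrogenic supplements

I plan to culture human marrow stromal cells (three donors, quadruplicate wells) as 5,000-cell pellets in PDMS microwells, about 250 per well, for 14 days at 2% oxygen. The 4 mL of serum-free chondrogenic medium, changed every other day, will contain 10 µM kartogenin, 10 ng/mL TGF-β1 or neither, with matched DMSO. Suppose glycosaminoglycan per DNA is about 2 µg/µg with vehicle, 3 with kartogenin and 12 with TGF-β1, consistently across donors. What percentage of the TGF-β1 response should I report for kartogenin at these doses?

The vehicle pellets already make some glycosaminoglycan, so I need to compare the increases above that baseline. Kartogenin adds 1 µg/µg and TGF-β1 adds 10. Dividing 3 by 12 would give 25%, but that would credit kartogenin with matrix the cells make anyway.

Before trusting the comparison, I wonder whether the PDMS could absorb kartogenin and make it look weak. PDMS does take up hydrophobic small molecules, and kartogenin is aromatic. However, it is also a carboxylic acid that is almost entirely ionized at culture pH, which strongly disfavors partitioning into silicone. Each well also receives a fresh 40 nmol every two days. Even a 90% loss would leave 1 µM, above the roughly 0.1 µM usually associated with its activity. Absorption would have to be nearly complete, feed after feed, to explain this gap, and that seems unlikely.

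I also consider whether glycosaminoglycan escaping into the medium could distort the ratio, since small pellets have a large relative surface area and weakly differentiated ones may retain less. That could shift an estimate of total synthesis, but retained matrix per DNA is a legitimate endpoint for cartilage formation. Kartogenin's retained increment would have to be five times larger to reach even half the TGF-β1 response, so modest retention differences would leave the interpretation intact.

I would report that 10 µM kartogenin produced about 10% of the vehicle-subtracted response to 10 ng/mL TGF-β1, calculated as (3 − 2)/(12 − 2), for pellet glycosaminoglycan per DNA at day 14. I would calculate this within each donor and give the mean and spread of those three values. I would call it a relative response at these doses, because potency in the strict sense requires dose-response curves.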